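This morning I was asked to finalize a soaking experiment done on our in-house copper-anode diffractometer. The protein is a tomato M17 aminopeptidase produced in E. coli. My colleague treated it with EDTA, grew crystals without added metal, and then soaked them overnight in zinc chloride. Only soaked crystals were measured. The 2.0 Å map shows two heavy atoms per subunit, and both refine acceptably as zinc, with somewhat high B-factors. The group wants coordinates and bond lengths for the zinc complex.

Nobody has shown that the sites were empty before the soak. Host manganese can outlast EDTA and resist exchange at both positions. The evidence is too thin to say how often, so I need to test our own crystals. Acceptable refinement tells me little, because a raised B-factor absorbs the five-electron difference and restraints can hide bonds that are 0.1 Å longer.

The deciding measurement compares the two sides of the zinc edge at 1.283 Å. Our source is fixed at 1.54 Å, so I'll request time on a tunable beamline.

There I'll back-soak a crystal in zinc-free solution, so that the soak doesn't dominate the signal, and take a fluorescence spectrum. I'm looking for manganese at 5.90 keV, zinc at 8.64 keV, and any other metal lines. Next I'll collect from that same crystal at 0.98 and 1.305 Å, keeping Friedel mates apart, and compute two anomalous difference maps with refined phases and identical resolution limits.

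For each site, I'll divide the peak at 1.305 Å by the peak at 0.98 Å. Zinc's f″ drops from about 2.5 to 0.5 electrons, giving 0.2. Manganese's climbs from 1.3 to 2.1, giving 1.6. An intermediate value might mean partial exchange, though I should first calibrate the maps against visible sulfurs. Iron, cobalt, nickel and copper climb too, so I'll take the identity from fluorescence and bracket further edges if needed, including manganese's at 1.896 Å.

Final refinement comes afterwards, with the right scattering factors, independent occupancies, and oxygen distances near 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. I want flat residual density and B-factors that match the ligands.

If no beamtime is available, I'll compare metal and sulfur anomalous peaks in our existing data, send protein for elemental analysis, and mark the assignment provisional. Neither route will establish which metal the plant uses.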